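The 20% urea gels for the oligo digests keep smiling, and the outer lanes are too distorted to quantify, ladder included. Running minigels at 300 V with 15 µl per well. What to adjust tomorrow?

Turn the voltage down to about 150 to 180 V. At 300 V, the middle of a minigel usually gets hotter than the edges and runs faster, and the distorted ladder points to the gel or the run more than to your digests. Expect it to take roughly twice as long.

For tomorrow, I would set it up like this:

- Pre-run for 20 to 30 minutes at the running voltage in fresh 1× TBE, matching the buffer in the gel. Fill the outer tank as high as the apparatus allows to spread the heat, and skip the ice, since the gel needs some warmth to stay denaturing.
- Check that the inner chamber holds its level before loading, because leaks distort the field near the edges.
- Flush each well with a syringe immediately before loading, as urea seeps in within minutes.
- Load 5 to 8 µl if your signal allows, with at least half of that being formamide loading buffer, after three minutes at 95 °C.
- Leave the outermost lane on each side free of samples, and fill all unused wells with the same volume of loading buffer mixed with digest buffer. Make up the ladder that way too, so the salt is even across the gel.

Watch the dye front for clues. A curve that develops gradually means heat, so drop to 120 V. Lanes that pinch or flare from the start suggest salt or unflushed wells, so dilute or desalt the samples. If the edges are still crooked at low voltage, suspect leaking spacers or uneven polymerisation. Recast with fresh APS and fully dissolved urea, pour at room temperature and allow an hour to set.

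Should the edges remain unusable, split the samples across the central lanes of two gels. Quantifying cleaved signal as a fraction of each lane's total, with individually drawn boxes, makes a slight smile harmless.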